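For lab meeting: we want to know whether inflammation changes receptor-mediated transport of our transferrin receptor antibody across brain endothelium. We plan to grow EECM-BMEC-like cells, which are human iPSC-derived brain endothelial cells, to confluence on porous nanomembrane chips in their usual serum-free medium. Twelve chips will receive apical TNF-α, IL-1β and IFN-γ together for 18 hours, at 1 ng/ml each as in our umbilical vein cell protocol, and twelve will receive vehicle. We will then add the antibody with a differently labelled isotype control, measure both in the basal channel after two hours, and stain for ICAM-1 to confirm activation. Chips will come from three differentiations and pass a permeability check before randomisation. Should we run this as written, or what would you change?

Your comparison works provided the inflamed cells still form a barrier tight enough for receptor-mediated transport to be visible. The permeability check comes before the cytokines, and the dose comes from umbilical vein cells, so nothing yet establishes that.

Suppose the dose is too strong here. TNF-α and IFN-γ are known to act synergistically on junctions and cell death, and you are adding IL-1β for 18 hours without the survival support of serum. On a very thin, highly permeable membrane, a few lost cells would open almost unrestricted routes to the basal channel. Since only a tiny fraction of antibody undergoes transcytosis in two hours, those gaps could carry most of your signal. On the other hand, 1 ng/ml is modest by ordinary endothelial standards, and the cells may tolerate it. I cannot call damage certain, but tolerance in another cell type and protocol is thin reassurance.

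Would your controls rescue the result? The isotype would reveal leakage and correct a small amount of it. With a large leak, however, specific transport becomes a small difference between two large, noisy numbers, and the ratio drifts towards one even if transcytosis is unchanged. You could mistake that for inflammation suppressing transport. ICAM-1 would not settle it, because surviving cells in a broken monolayer can stain brightly. Differences between batches or in starting tightness worry me much less, given three differentiations, the entry check and randomisation.

I think the risk of an uninterpretable inflamed arm is high enough that you should not commit the 24 chips yet. First titrate the mixture on a few spare chips in the same medium, using vehicle and about 10, 100 and 1,000 pg/ml of each cytokine for 18 hours. Measure isotype passage afterwards, along with ICAM-1. Then run your design otherwise unchanged, at the lowest dose that clearly induces ICAM-1 while keeping isotype passage close to vehicle.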